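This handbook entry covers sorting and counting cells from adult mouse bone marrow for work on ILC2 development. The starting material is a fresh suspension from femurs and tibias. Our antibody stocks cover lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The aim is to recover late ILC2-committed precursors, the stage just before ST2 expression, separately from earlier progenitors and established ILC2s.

Collect Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, and do not gate on α4β7.

1. Select live singlets negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119 to remove other lineages.
2. Take CD127⁺ CD135⁻ events, which keeps developing ILCs and excludes common lymphoid progenitors.
3. Accept every level of α4β7. This matters most for recovery. The integrin is high on uncommitted ILC progenitors (ILCPs) but falls as IL17RB appears, so the customary positive gate misses much of the late stage.
4. Select ST2⁻ IL18Rα⁺ cells. IL18Rα persists through commitment and is lost only after ST2 appears, so a negative or low gate discards the target. Record CD25 without gating on it. About 5% of ST2⁺ ILC2s lack CD25 and could contaminate the sort if it replaced ST2.
5. Plot PD-1 against IL17RB and collect the PD-1⁻ IL17RB⁺ quadrant. Cells with only PD-1 are ILCPs, and double positives are early committed precursors.
6. Verify boundaries with fluorescence-minus-one controls, since small errors distort rare populations. ILCPs provide positive references for PD-1 and IL18Rα, and ILC2s do so for ST2 and IL17RB.
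7. Overlay α4β7 for the three fractions, expecting high signal on ILCPs and low signal on late precursors. Backgate before adding any restriction to see what it would cost.
8. Confirm the absence of T-bet and RORγt in a separate aliquot. GATA3 cannot assign the stage because it is already high in ILCPs.
9. Test potential on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml). Most progeny should be CD25⁺ ICOS-high ILC2s after five days.

Evidence for this stage order is limited, and proving that individual cells are committed requires clonal assays. Revalidate the gates for inflammation, other tissues or other species.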